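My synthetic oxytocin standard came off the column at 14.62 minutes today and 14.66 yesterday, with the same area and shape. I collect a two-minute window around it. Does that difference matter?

No, it doesn't matter. The difference is 0.04 minutes, or 2.4 seconds, which is about 0.3% of the retention time and normal from one day to the next. Small changes in column temperature or mobile phase composition easily account for it, and the unchanged area and shape suggest that both the standard and the column are behaving.

Keep your window at about 13.6 to 15.6 minutes. That leaves roughly a minute on either side of the apex, so a peak of ordinary width will be collected just as completely as it was yesterday.

Carry on equilibrating the column the same way and checking the standard at the start of each session. I'd only look into it if the peak moved by around 0.2 to 0.3 minutes, kept creeping in one direction, or began to broaden or split. In that case, start with fresh mobile phase and check the column temperature and pump pressure.

If the fractions are going into an immunoassay, run a blank after the standard and collect the same window from it. Carryover that is too small to show on the UV trace can still swamp the oxytocin in a biological sample.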